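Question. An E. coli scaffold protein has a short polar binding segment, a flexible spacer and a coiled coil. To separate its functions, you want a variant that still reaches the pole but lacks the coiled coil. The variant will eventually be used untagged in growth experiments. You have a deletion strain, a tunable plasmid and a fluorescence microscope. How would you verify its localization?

Model answer. Imaging adds a second modification to an already altered protein, and that modification will be absent from the final experiment. Because attachments make and break contacts, their effects need not be independent of other changes. Yeast offers an example: two enzymes of arginine synthesis each tolerate a tag, but tagging both can leave cells dependent on added arginine, possibly by destabilizing their assembly.

Here the two changes could cancel. The common choice, mCherry, probably has a slight tendency to pair, and could do the deleted coil's job. Foci would appear, with free tag and a point mutant properly diffuse, although the untagged variant never reached the pole. A growth defect caused by mislocalization would then be assigned to some other function of the coil.

I would use superfolder GFP with the monomerizing V206K substitution, on both the variant and the full-length protein. I would also fuse the variant to the dimerizing V206A and N149Y forms, keeping the linker and tagged end constant, and express each tag alone. After confirming intact fusions at comparable levels, I would score about 100 cells in each of three cultures. I would proceed only if the variant localized with the monomeric tag.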